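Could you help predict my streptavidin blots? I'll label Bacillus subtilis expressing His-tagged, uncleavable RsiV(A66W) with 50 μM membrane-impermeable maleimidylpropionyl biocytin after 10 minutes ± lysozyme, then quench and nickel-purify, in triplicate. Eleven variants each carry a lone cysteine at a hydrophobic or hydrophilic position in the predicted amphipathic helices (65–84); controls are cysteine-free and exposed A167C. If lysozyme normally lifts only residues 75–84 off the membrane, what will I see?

Your signal depends on whether each cysteine can meet the maleimide in water. These helices lie outside the cytoplasmic membrane, and the reagent is small enough to cross the wall without lysozyme. Outward-facing cysteines should therefore react readily, while those buried against lipid should react poorly. A66W keeps the protein intact after lysozyme binds, so the label stays attached to the tag you purify.

I did wonder whether replacing a hydrophobic residue with cysteine could itself release a helix. To erase your contrast, it would have to leave much of that variant exposed before lysozyme arrives. Cysteine is small, uncharged and fairly compatible with membranes, so that is unlikely across the panel, although one important anchor position might give a raised background. If you see that, test the same substitution in cleavable RsiV for lysozyme-independent sigma V activity. Similarly, the tryptophan at 66 might strengthen local membrane binding, but it sits in the part you expect to stay down.

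Lysozyme could also damage the wall and change access or recovery. However, the wall is already permeable to the probe, and digesting it does not pull side chains out of the bilayer. Losses from lysis should affect all variants, including A167C, so comparing streptavidin signal with the RsiV recovered in each lane will account for them.

You should see bands at the size of full-length tagged RsiV. Cysteines at hydrophobic positions within 75–84 should be faint or absent without lysozyme and clearly stronger with it. Hydrophobic positions within 65–74 should stay faint in both conditions, perhaps with a partial increase right at the boundary. Hydrophilic positions throughout should label in both conditions with little change, as should A167C, and the cysteine-free protein should stay blank. The selective gain on the hydrophobic face of 75–84 is the signature your model predicts, though it reports exposure rather than distance from the membrane.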